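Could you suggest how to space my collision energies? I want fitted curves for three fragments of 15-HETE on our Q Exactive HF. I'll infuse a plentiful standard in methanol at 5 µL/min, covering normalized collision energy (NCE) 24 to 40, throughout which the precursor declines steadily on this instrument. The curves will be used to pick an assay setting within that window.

Any sweep of a control assumes that each step changes something. Where the response stalls near the end of the scale, extra steps merely repeat a measurement. Mediators on the HF often behave that way below about NCE 18, possibly because the applied energy has a minimum, which wastes points and can spoil fits.

That requires settings inside the flat stretch, however. Yours begin at 24, and the precursor responds across the entire window, so ordinary even spacing is right.

Run 24 to 40 in unit steps with 15 to 20 scans each. Fit each fragment's relative intensity using every energy, and choose the setting that maximizes the product of the three curves.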